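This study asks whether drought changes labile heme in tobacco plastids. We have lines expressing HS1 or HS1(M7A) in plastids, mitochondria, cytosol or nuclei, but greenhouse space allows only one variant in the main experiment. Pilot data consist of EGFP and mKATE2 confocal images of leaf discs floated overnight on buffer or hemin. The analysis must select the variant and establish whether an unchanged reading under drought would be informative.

These images arise because bound heme quenches EGFP while mKATE2 reports sensor abundance. A treatment therefore registers only if it changes heme inside cells. Hemin without surfactant can leave even cytosolic ratios unchanged, probably through poor uptake, so the pilot will not decide between variants.

We will instead treat age-matched discs for 24 hours with the precursor 5-aminolevulinic acid (ALA; 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, in darkness) or the synthesis inhibitor gabaculine (0, 125, 250 and 500 µM). Because findings on hemin are mixed across laboratories, we will retest it beside ALA.

For each region, we will divide summed EGFP by summed mKATE2, then normalize to the mock for that variant and compartment. Validation will use plastids, cytosol and mitochondria, because nuclei barely respond.

A variant qualifies if ALA lowers its ratio, gabaculine raises it, and its baseline is independent of expression. We will choose the qualifier with clearer plastid responses. Only then will a flat drought result count as evidence against a large change in labile heme.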